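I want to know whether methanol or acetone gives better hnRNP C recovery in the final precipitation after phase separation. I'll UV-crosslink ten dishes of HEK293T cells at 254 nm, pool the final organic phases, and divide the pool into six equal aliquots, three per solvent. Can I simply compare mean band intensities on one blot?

Your measurement lies downstream of an inefficient capture step, and whatever escapes capture never contributes to a signal. UV probably attaches only a minority of bound protein to RNA. In a discovery experiment with scarce cells, that costs identifications, so people do better with 0.1% formaldehyde for 10 minutes and save UV for testing direct binding.

You will suffer that loss too, but it happens before you divide the pool. All six aliquots start with the same amount of hnRNP C, so crosslinking efficiency cancels from the ratio between solvents.

Keep the UV, treat each set of three as technical replicates, and compare the means as you intended.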